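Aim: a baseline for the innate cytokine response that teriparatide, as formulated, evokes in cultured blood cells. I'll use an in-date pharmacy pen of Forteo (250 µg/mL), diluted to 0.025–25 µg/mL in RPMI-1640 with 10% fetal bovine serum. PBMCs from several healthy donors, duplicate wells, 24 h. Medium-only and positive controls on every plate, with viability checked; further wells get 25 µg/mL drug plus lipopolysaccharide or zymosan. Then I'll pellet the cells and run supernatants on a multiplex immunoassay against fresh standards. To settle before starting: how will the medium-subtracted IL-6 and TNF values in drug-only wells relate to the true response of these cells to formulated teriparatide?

Endotoxin or β-glucan in the pen could induce IL-6 and TNF, but an in-date, endotoxin-tested injectable diluted at least tenfold is unlikely to supply much. More importantly, the aim concerns the formulated product, so any trace contaminants, like the excipients, belong to the response being measured. Background from serum and plastic is shared with the medium-only wells and is subtracted. The viability check and the lipopolysaccharide and zymosan co-treatments will reveal whether the top dose masks a response through toxicity or interference.

The medium-subtracted values should therefore track the true response to formulated teriparatide, within donor and assay variation. They will probably be near zero and will serve as the intended baseline.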